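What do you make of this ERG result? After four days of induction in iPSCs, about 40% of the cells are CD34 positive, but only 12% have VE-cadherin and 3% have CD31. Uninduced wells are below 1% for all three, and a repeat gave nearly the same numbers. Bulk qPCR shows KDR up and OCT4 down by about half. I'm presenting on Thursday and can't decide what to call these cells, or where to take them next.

I'd call them "ERG-induced CD34-positive cells with partial endothelial differentiation." The effect looks real, but CD34 alone doesn't establish endothelial or progenitor identity. CD31 often lags, so day four may simply be early, and the remaining OCT4 could reflect unconverted cells.

1. Before Thursday, if you co-stained, check whether the VE-cadherin and CD31 cells fall within the CD34 gate, which would support a progression.
2. Next, sort CD34-positive and negative cells into endothelial medium with 50 ng/mL VEGF-A, continue induction, and restain on days eight and twelve. Rising numbers of VE-cadherin/CD31 double positives would support calling them precursors. Include CD43 to check for blood cells.
3. Co-stain ERG and OCT4. Patchy ERG calls for reselection, while coexpression favors two days of CHIR99021 priming.
4. Compare your induction medium with plain DMEM/F12, each with and without sparse replating on day two. Base medium strongly affects ETV2 conversion and replating can help SOX17, though ERG may differ.

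If they still stall, compare against ETV2, usually the stronger initiator, across those same conditions.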